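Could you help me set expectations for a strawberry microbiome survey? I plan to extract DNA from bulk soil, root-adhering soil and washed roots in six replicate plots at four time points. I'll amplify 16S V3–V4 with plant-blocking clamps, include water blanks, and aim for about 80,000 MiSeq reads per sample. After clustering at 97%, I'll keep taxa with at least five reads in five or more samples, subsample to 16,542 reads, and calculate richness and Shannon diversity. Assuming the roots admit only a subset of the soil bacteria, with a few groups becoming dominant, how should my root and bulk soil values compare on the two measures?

Your two measures respond to different parts of that assumption: admitting fewer taxa lowers richness, while dominance by a few groups lowers Shannon diversity further.

Depth is worth considering, because 16,542 reads will miss many rare soil taxa, and your prevalence filter will remove others. However, both should generally trim the long tail in soil more than in roots, narrowing the richness gap. To erase it, both communities would have to be so rich and even that your sampling could barely distinguish them, which is unlikely with a few groups dominating the roots. Shannon diversity depends mainly on the commoner taxa and should be fairly stable at this depth.

Plant DNA could also consume root reads. With clamps and 80,000 starting reads, though, you could lose nearly four-fifths and still reach your threshold. Just remove remaining chloroplast and mitochondrial sequences before subsampling.

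You should expect both richness and Shannon diversity to be clearly lower in washed roots than in bulk soil, with root-adhering soil probably in between or close to bulk soil. Your plan is suited to showing this. Report richness as the number of retained taxa observed at equal depth, since the true totals, especially in soil, will be higher.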